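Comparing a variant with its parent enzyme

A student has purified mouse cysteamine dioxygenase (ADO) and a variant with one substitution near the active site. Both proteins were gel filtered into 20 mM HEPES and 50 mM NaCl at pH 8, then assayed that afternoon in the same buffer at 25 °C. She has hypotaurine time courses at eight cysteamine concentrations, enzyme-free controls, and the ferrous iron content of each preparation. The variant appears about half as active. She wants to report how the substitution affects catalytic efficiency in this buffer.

Before attributing a rate difference to a substitution, check that the proteins were measured in the same solvent. For mouse ADO, glycerol deserves particular attention. At 55%, it raises efficiency toward cysteamine roughly sevenfold, apparently by helping the substrate bind ferrous iron through both its thiolate and its amine. A comparison can therefore mislead when one reaction contains much more glycerol than the other, as when a large volume of freezer stock is used.

Here, gel filtration placed both proteins in the same glycerol-free buffer, and the question concerns their behavior in that buffer. The ordinary analysis is appropriate.

1. Convert the signals to hypotaurine concentrations using standards prepared in the assay buffer.
2. Fit the early, linear part of each time course, and subtract the slope of the corresponding enzyme-free control.
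3. Divide each rate by the concentration of ferrous enzyme. Using total protein would make poor iron loading look like poor catalysis.
4. For each protein, fit v/[E] = kcat[S]/(KM + [S]) by nonlinear regression. Inspect the residuals and check that the substrate concentrations extend well to either side of KM, which should be several millimolar for the parent enzyme.
5. Calculate kcat/KM and its uncertainty. If the variant does not approach saturation, estimate this quantity from the slope of v/[E] against [S] at low substrate, and do not report separate constants.
6. Divide the variant's efficiency by the parent's and propagate the errors. Repeat with independent preparations to establish how reproducible the ratio is.
7. Report the ratio with the buffer composition, pH, temperature and aeration conditions.

If the twofold difference survives the correction for iron and exceeds the experimental uncertainty, the student can conclude that the substitution roughly halves catalytic efficiency under these conditions. Her assay needs no reformulation.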